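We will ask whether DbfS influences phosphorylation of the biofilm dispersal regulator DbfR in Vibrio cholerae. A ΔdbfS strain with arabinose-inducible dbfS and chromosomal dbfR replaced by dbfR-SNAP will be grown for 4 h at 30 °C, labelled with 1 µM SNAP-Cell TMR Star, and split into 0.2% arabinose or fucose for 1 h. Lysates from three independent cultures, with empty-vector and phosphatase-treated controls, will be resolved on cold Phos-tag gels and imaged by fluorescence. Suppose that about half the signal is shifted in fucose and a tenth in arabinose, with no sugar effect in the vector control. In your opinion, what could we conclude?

My first question is whether the fusion reports faithfully on DbfR, since SNAP is a roughly 20 kDa domain that could disturb folding or partner binding. To create this result, though, the tag would have to confer a response to DbfS that native DbfR lacks. A damaged fusion would much more likely be unphosphorylated or unresponsive. Here half of it is modified, and that fraction falls sharply when its cognate sensor is induced. The same tag is present in both halves of each culture, so it might alter the exact percentages but is unlikely to explain the contrast.

I also wonder about losing phosphate during handling, because phosphoaspartate is labile. Cold gels limit this, provided the samples are not boiled, and similar losses in both arms would lower both fractions without producing a fivefold difference. Collapse of the upper band in the phosphatase control would confirm its identity, and the unchanged vector control argues against an effect of the sugars themselves.

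Could new, unphosphorylated protein simply dilute the shifted band? Labelling precedes the split, so if free dye is washed out I am following mainly the existing pool. Even with continued labelling, dilution would require about fivefold more DbfR specifically after induction, which would be obvious in the total lane fluorescence.

I would conclude that inducing DbfS lowers the phosphorylated fraction of DbfR-SNAP in cells about fivefold within an hour, from roughly 50% to 10%. The substantial phosphorylation with dbfS repressed, if also seen in the vector strain, means that DbfR has another phosphate source, such as a different kinase or acetyl phosphate. The likeliest reading is that DbfS acts mainly as a DbfR phosphatase under these conditions, although distinguishing direct dephosphorylation from inhibition of that source would take purified proteins.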